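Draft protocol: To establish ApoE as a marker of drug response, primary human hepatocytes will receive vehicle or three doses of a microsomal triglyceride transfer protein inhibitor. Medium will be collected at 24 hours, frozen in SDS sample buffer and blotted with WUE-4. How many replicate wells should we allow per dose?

Comments: Replication cannot fix a readout whose one binding site may change with dose. Obscured targets are consistently undercounted, much as some tagged proteins escape nickel purification, possibly because the tag is concealed. Here the inhibitor increases ApoE sialylation, so extra wells could lend precision to a false decline.

WUE-4 under-detects sialylated ApoE even after SDS-PAGE, although masking remains unproven. Settle the measurement in a pilot first.

1. Freeze medium without SDS, which can inactivate neuraminidase.
2. Split every sample, including vehicle, for neuraminidase and mock incubations of one hour at 37°C.
3. Blot pairs together, checking linearity and that extra enzyme adds no signal.
4. Choose replicate numbers from the variation among digested samples, allowing two lanes per well.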